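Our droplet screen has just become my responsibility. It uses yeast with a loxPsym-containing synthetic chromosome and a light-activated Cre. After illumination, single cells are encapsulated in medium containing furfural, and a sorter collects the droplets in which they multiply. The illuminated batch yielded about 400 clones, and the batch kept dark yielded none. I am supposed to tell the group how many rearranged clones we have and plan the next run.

I am tempted to answer 400, but the sorter sees only growth. The dark batch tells me that growth needed the light treatment. It says nothing about how many illuminated cells came through with their chromosome unchanged. Recombination kills or slows cells in droplets just as on agar, so those that evade it get ahead. They could be the majority, and I have no trustworthy figure for this instrument.

I will therefore draw clones at random and amplify across their loxPsym sites, so that inversions show up too. Calling the positive fraction p, I will sequence some negatives to find the fraction q with rearrangements evident from split reads or coverage. The group will get p + (1 − p)q, along with raw counts and uncertainty. Until then, we have 400 candidates.

Before the next run, I will add a cassette that Cre inverts between wild-type loxP sites to turn on LEU2, and leave leucine out of the furfural droplets. Growth will then demand both tolerance and past Cre activity. Since a flipped cassette cannot prove that the chromosome changed, I will sample those clones as well.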